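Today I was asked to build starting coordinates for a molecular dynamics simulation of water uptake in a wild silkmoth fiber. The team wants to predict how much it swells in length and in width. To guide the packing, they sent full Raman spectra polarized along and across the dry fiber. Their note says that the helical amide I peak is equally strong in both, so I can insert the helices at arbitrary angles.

Packing from amide I alone is routine, but aligned α- and 3₁-helices can erase each other's anisotropy there, and I could build false disorder into my swelling prediction. First I'll fit the spectra jointly and compute P = (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹. I'll randomize the angles only if these are also convincingly near zero. Clear polarization at 1266 and 1416 cm⁻¹ calls for oriented helices, probably of both types, in several trial proportions. Sheets overlap at 1241 cm⁻¹, so that band cannot decide alone.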